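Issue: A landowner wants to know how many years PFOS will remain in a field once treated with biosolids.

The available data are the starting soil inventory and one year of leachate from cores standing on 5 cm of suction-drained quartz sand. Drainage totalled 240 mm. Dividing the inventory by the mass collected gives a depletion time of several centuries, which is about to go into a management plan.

Action: Recalculate after extracting the sand with its pore water and adding that PFOS to the annual loss. Air-water interfaces in drained sand can postpone PFOS arrival by around 65 mm of drainage per centimetre. Your bed could therefore need 325 mm, more than the whole year supplied, making depletion look much too slow. This estimate is tentative, so check it against a conservative tracer under slow, unsaturated flow. In future cores, leave out the bed or limit its delay to about a tenth of anticipated drainage.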